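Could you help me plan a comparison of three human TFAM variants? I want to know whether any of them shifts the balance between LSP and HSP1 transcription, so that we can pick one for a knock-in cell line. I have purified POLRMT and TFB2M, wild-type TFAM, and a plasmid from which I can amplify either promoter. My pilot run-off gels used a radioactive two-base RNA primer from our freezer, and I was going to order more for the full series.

Order the RNA trimer covering +1 to +3 instead, and label its 5′ phosphate. Your promoter ratio depends on both yields being sound. At LSP's three identical opening bases, a two-base primer slips or takes the +4 nucleotide prematurely and goes no further. Shifting to +2 to +4 looks safer but primes poorly. The homopolymer trimer works at both promoters, although the evidence ranking these primers is qualitative and limited to LSP.

First, verify that the repeated nucleotide alone gives no ladder, that the +4 nucleotide adds one base, and that all four NTPs give full-length RNA.

Next, amplify LSP with about 50 bp upstream, and HSP1 with about 115 bp upstream and at least 95 bp downstream. Shorter HSP1 fragments hide some TFAM activation.

Then combine 100 nM template, 1 µM each of POLRMT and TFB2M, and saturating primer. Titrate every TFAM protein at each promoter, since the optima differ and excess inhibits. Sample while accumulation is linear.

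Finally, multiply total primer concentration by the run-off's share of lane counts, including free primer. Compare each variant's two yield curves with those of wild type.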